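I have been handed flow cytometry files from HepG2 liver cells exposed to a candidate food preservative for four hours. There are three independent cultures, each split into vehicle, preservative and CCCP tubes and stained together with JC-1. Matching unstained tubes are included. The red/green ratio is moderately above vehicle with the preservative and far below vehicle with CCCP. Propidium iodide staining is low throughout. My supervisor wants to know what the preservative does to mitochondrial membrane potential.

Is there any reason to doubt that a higher ratio means a higher potential? There would be if the dye failed to report a known depolarization. Limited evidence from *Prototheca wickerhamii* shows that CCCP, which should dissipate the potential, can raise the ratio. Whenever that control rises, stays flat or is missing, I cannot assign a direction.

Here, though, CCCP lowered the ratio sharply, in the same cells and the same staining session. The dye responded as it should, and its behavior in an alga gives me no grounds to override that. I will use the ordinary interpretation.

I will subtract the matching unstained background from each channel, calculate R = red/green, and take F = R(treated)/R(vehicle) within each culture. As usual, I will look at red and green separately too. The low propidium iodide signal gives no hint that leaky cells are distorting the staining.

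If the corrected F remains above 1, I will report an increase consistent with hyperpolarization and show the CCCP response beside it.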